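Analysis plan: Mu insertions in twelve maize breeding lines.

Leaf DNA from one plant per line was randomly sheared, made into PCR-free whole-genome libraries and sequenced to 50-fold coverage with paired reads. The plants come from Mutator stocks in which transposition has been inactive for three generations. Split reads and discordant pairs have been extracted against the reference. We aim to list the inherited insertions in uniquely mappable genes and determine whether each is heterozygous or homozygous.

In transposon-primed PCR, each junction amplifies at its own reproducible efficiency, so real insertions can be faint or one-ended and are best called by agreement between independent tissues. These libraries involve no such amplification. Random fragments at 50-fold coverage should represent both junctions in mappable sequence, and support should track dosage. We will therefore apply the standard criteria, requiring both junctions and the nine-base target duplication. Sites with substantial support for both insertion and reference alleles will be scored heterozygous, and those with essentially no reference-spanning reads homozygous. Candidates with only stray support will be excluded.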